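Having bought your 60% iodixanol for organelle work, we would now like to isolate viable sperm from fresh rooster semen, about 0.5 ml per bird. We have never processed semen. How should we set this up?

I'd start with a small two-step gradient and collect the sperm at an interface, which avoids packing them into a pellet. Treat these conditions as a pilot to optimise, rather than a validated rooster protocol.

Collect by abdominal massage into a dry tube, discarding samples contaminated with faeces, urates or blood. Immediately dilute the 0.5 ml with 1 ml of room-temperature poultry extender, such as Lake's or Beltsville. Expect roughly 1 to 3 billion sperm per bird, and start within 15 to 20 minutes because they deteriorate quickly.

The 60% stock has a density of about 1.32 g/ml and is unbuffered. Mix it 1:1 with extender for a 30% cushion, about 1.16 g/ml, and one part to four for a 12% upper layer, about 1.07 g/ml. Check that their osmolality is close to your extender's. In a 15 ml tube, layer 2 ml of cushion, 3 ml of upper layer and then the diluted semen. Spin at about 800 g for 15 to 20 minutes at room temperature, using a swing-out rotor with the brake off. Collect the band above the cushion with a wide-bore tip, dilute at least fivefold, and wash at 500 g for 10 minutes.

For the first run, split pooled semen over 10%, 12% and 15% upper layers, and keep some unprocessed. Count every fraction, checking motility on a warm slide and viability with eosin-nigrosin or SYBR-14 and propidium iodide. If good sperm stay on top, lighten the upper layer. If live and dead sperm collect together, try an extra 20% step and assess both bands, since their densities can overlap. Judge motility at around 37°C, because rooster sperm can become reversibly immotile near 40°C in calcium-free medium.

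Good fresh semen is often already about 90% viable, so if you only need to remove seminal plasma, dilution and a gentle wash may be enough.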